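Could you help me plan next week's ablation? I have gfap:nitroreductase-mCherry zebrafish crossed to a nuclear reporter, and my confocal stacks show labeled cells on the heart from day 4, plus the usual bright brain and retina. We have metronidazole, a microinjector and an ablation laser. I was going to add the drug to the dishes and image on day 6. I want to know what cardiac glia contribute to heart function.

Put the metronidazole into the caudal vein. In the dish it would also kill central glia, leaving you unable to assign a phenotype to the cardiac ones. Injection can deplete the heart without detectable retinal loss, plausibly because the heart meets the bolus first. Averaging the dose over the body misses that peak, and a drug can penetrate nervous tissue without reaching a killing level.

1. Pilot doses and single versus daily injections across days 3 to 5, including days when your cells are present. Give siblings matched vehicle injections.
2. On day 6, count nuclei and measure background-subtracted mCherry in heart and retina. Each organ's loss is 1 − treated mean / vehicle mean. Choose the lowest effective exposure.
3. Begin with about eight larvae per group for the heart. For retinal sparing, plan on 16 × (standard deviation / smallest important difference)² per group, and require a confidence interval excluding unacceptable loss. Evidence for sparing is thin, so examine the brain too.
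4. Laser-ablate cardiac glia in separate larvae, with their own controls. A matching phenotype argues against drug toxicity or brain injury.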